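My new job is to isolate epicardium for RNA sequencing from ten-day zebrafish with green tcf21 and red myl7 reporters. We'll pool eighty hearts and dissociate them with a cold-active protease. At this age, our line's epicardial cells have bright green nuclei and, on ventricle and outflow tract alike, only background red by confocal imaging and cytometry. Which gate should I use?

Digestion stress comes to mind first, but working cold limits that.

I'd normally reject everything red. A blanket veto can distort a sample, though, whenever one class of genuine targets carries the forbidden trait. That happens at 96 hours with tcf21:NLS-EGFP and myl7:mCherry-CAAX: weakly red ventricular epicardium is discarded, probably leaving excess outflow tract. Those double positives need locating by imaging and keeping.

For the veto to select by region, some epicardium must actually be red. Ours is at background in both regions, so both pass equally, and strict gating is appropriate. I'll set boundaries with nonfluorescent and single-color hearts and collect live, green-positive, red-negative singlets.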